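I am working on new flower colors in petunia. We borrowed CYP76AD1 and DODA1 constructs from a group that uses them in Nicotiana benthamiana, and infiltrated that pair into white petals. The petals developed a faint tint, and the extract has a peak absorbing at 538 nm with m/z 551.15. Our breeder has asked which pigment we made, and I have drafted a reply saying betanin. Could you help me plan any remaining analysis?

Leave the name open for now. Neither construct attaches glucose, so a petunia enzyme chose its position. In N. benthamiana leaves, this gene pair is expected to give mainly gomphrenin I, probably through host glucosylation of betanidin at position 6 instead of betanin's position 5. Even that is lightly documented, and petunia may behave differently. Your mass and absorbance suit both compounds.

1. Secure standards of both. Beetroot marks betanin and isobetanin, and globe amaranth flowers are a source of gomphrenin I.
2. Collect several flowers on different days, including untreated petals and petals also given a cyclo-DOPA 5-O-glucosyltransferase as a betanin control.
3. Extract frozen powder on ice in 50% methanol, 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram.
4. Get the standards apart on C18, beginning with 2–22% acetonitrile in 0.1% aqueous formic acid across 20 minutes.
5. Compare retention times and co-inject your extract with one standard at a time.

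Tell the breeder whichever merges into a single larger peak. If neither does, report an unidentified isomer.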